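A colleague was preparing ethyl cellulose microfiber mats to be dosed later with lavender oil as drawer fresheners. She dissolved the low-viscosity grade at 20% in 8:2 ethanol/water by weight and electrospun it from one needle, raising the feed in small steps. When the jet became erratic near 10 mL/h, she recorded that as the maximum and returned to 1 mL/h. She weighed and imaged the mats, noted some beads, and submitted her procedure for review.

The screen ended too early, because this solution can recover beyond its erratic range. She should continue through 30, 60, 100 and 150 mL/h, spinning downward in a fume hood onto a grounded collector. At 100–150 mL/h, the cone should draw into the needle and release a steady jet. Although wet splatter seems likely, expect porous, bead-free microfibers, more uniform than her slow-spun ones. Support comes from just one formulation and setup, so she should repeat the runs, image the mats and adopt the fastest steady rate giving separate, unbeaded fibers.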